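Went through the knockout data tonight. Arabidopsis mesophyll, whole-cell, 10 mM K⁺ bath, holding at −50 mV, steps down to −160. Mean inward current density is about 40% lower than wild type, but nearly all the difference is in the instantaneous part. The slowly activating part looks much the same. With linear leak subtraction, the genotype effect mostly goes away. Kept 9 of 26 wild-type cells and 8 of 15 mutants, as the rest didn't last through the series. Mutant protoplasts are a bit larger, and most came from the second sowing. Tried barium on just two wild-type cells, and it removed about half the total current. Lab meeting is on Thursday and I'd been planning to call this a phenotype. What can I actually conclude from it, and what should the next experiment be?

You can't call it a phenotype yet. The slowly activating current shows no clear change, and the instantaneous difference could well be leak, since the same seal leak gives a lower density in larger cells. A real instantaneous conductance, such as AKT2, remains possible, as subtraction would remove that too, but sowing and unequal survival confound the comparison. Two barium cells can't settle it.

For Thursday, call it preliminary and plot both components per cell, in pA and pA/pF, against seal resistance, marking the sowing.

Next, record both genotypes from shared sowings, blinded and interleaved, with preset acceptance criteria. Aim for ten cells each across at least three preparations, using a shorter series before and after 1 to 5 mM barium. A smaller barium-sensitive current that reverses near the K⁺ equilibrium potential would support a phenotype.

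If your cells enter whole-cell without a gigaseal, holding at −50 mV may make inward current grow until they fail. In that case, pilot holding at a command of 0 mV, and use it for both genotypes if survival improves.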